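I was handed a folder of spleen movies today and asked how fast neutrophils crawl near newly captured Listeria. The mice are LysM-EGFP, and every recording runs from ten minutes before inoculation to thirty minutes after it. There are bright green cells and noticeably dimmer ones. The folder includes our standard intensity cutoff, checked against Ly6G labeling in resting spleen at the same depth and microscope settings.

A hasty analysis would mix monocytes into the neutrophil speeds if these were movies of established infection. At splenic foci a day or two in, the two cell types have similar EGFP levels, and a resting cutoff no longer tells them apart. With such movies, I would need another label or would have to report the cells together as myelomonocytic.

My recordings stop thirty minutes after inoculation, though. There is no established infection yet, and making enough new fluorescent protein to close a severalfold gap takes longer than that. The resting distinction has been used through the first two hours, and I am well inside that window. Our cutoff also comes from the same organ, depth and settings.

So I will go ahead normally. I will apply the cutoff, track the bright cells as neutrophils, and divide each path length by its duration. Then I will summarize speeds near bacteria for each mouse, using its frames before inoculation as the baseline. My figure legend will give the recording window.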